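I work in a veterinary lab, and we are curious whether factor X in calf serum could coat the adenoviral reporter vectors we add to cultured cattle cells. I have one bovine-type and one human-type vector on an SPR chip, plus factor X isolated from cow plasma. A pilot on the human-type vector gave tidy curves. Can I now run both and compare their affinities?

The usual approach is to validate the stock on one vector and use it for both, but that misses interference specific to the other type. Plasma preparations can harbor active factor Xa, which upsets SPR with only certain adenoviruses, so your tidy pilot cannot clear the stock.

Add GGACK to 125 µM to block Xa irreversibly, leave the protein on ice for 30 minutes, and dialyze into calcium-containing assay buffer. Then measure both vectors, freshly immobilized. Support for this is anecdotal, so run mock-treated protein on separate surfaces to see whether your pair is affected.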